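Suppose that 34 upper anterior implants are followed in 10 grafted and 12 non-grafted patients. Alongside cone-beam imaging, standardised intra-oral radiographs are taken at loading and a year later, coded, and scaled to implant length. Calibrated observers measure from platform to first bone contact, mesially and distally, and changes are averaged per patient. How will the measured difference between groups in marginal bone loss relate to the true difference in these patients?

I start with what the radiograph records, which is mineral along the beam, seen beside the implant on its mesial and distal sides. The facial and palatal margins are hidden behind the metal, so this is a measure of interproximal bone. Facial loss could differ between groups without appearing here, and I would take that question to the cone-beam images.

Could graft imitate bone? Radiopaque particles overlying the proximal crest could conceal loss and flatter the grafted group, even if grafting had no benefit. That would require persistent material masking the first contact in a good share of sites. Anterior grafts are usually placed mainly facially, and both images are taken after healing, so I would expect a small effect unless the operative records show particulate graft packed around the proximal shoulders.

I also wonder about subjective edge placement. Individual readings may vary by roughly 0.2 mm, but a reader's consistent offset cancels in the change score, and averaging reduces the random part. To create a group difference, readers would have to err differently by group, which coding and calibration make unlikely. With these numbers, I estimate that reading noise contributes roughly 0.1 mm or less to the difference.

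I therefore expect the measured difference to approximate the true difference in mesial and distal bone loss in these patients, without material bias in either direction. If the groups truly lose the same amount, it should be near zero, and a gap of only 0.1 mm would be hard to distinguish from that.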